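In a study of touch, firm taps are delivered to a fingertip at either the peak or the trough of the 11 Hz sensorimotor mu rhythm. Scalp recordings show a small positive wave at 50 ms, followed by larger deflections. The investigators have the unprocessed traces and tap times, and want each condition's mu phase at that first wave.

The larger deflections fall within a zero-phase filter's reach, adding a common vector V to opposite rhythms M and −M. As V outgrows M, V + M and V − M align. Correctly timed conditions can thus be opposite at onset yet appear together at 50 ms.

To exclude those deflections, end each raw window at 50 ms. Fourier transform, discard negative frequencies, double positive ones, apply a causal 8.25–13.75 Hz filter's complex response, invert, and take the endpoint's angle, which chiefly reflects pre-tap mu. The distortion's size for touch is uncertain, so compare both estimates over time.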